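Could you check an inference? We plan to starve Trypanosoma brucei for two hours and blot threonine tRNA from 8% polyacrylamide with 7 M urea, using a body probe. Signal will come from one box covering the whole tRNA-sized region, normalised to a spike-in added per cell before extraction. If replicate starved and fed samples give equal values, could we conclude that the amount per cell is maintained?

Uneven recovery is the obvious concern, but your spike-in corrects for that.

Your blot does resemble those in which nearly equal lengths get misidentified, since mobility can reflect shape as well as size. On this gel, starved cells' threonine tRNA lacking CCA runs above the intact form, though three nucleotides shorter, perhaps through altered folding. Anyone naming those bands must check their 3′ ends.

That error needs a separate label on each band, however. Your probe detects both and your box adds them together, so swapping them changes nothing. Quantify as planned. Equal values would show, within your measurement error, that total tRNA-sized threonine tRNA per cell is maintained.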